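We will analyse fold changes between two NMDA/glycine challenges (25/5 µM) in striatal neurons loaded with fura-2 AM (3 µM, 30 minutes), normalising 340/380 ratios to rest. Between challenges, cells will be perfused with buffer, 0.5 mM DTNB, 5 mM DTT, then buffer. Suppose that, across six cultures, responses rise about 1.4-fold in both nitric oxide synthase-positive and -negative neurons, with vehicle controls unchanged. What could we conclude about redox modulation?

If this experiment misled me despite flat vehicle controls, I would look first at something only the treated cells experience. DTNB or DTT might shift resting calcium or fluorescence, distorting the normalised second response. To create a 1.4-fold rise through the denominator alone, however, the resting ratio would have to fall by nearly 30% with the peak unchanged. DTNB and its yellow product absorb in fura-2's excitation range, but they are largely extracellular and wash out. I think such a large, lasting shift is unlikely, and the raw baselines would reveal it.

Could dye saturation make different responses look equal? Both populations would need to be near the ceiling, which fits poorly with a submaximal NMDA dose and room for a 40% increase. I would still describe the change as one in ratio, since calcium need not scale proportionally.

Finally, I ask what state the second challenge samples. DTT comes last and should reverse DTNB's thiol oxidation, so the comparison is between the initial and reduced states. That limits the claim without undermining it.

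I would conclude that reducing treatment potentiates NMDA-evoked calcium signals by about 40% in both populations, consistent with receptors that start partly oxidised. Nothing here suggests that nitric oxide synthase-positive neurons have greater tonic, DTT-reversible inhibition. Measuring inhibition by DTNB, or the full oxidised-to-reduced range, would require another challenge between DTNB and DTT.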